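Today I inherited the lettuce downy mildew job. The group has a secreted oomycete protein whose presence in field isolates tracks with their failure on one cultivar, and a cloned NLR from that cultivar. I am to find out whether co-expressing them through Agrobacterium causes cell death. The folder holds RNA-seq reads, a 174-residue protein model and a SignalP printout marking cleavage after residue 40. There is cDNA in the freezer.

My first impulse is to amplify from residue 41 onward, but 40 residues is well past the 30 or so at which I should question a prediction. If the software has run into the mature protein, I could remove something needed for stability or recognition and get a healthy leaf from a real match. A handful of residues can decide it. Leaving everything on won't settle matters either, because some effectors are recognised only after the signal peptide is deleted. I need several versions from the beginning.

First, I'll check the gene model against the reads and clone the whole spliced coding region, including its own start and stop. That gives me a PCR template for everything else.

Second, I'll run PrediSi and add its site to my design if it differs.

Third, I'll make the full protein and deletions of 20, 25, 30, 35 and 40 residues. Dropping k residues means placing a start codon before nucleotide 3k + 1, so my forward primers begin at 61, 76, 91, 106 and 121. Every product runs through the native stop. Should time run short, full length and the 20-residue deletion come first.

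Fourth, I'll put them all in one backbone and infiltrate tobacco with each, both with and without the NLR, next to a pair known to respond.

Fifth, I'll repeat the assay and count consistent NLR-dependent necrosis from any version as evidence of recognition. If full length beats the shortest protein, I'll suspect excessive trimming. I won't claim that an active deletion marks the natural cleavage site. If nothing responds, I'll try resistant and susceptible lettuce, which might show a weak reaction.

The support for this design is narrow and comes from a fungus, so the spacing is only a first guess for an oomycete. Comparing the versions directly will show whether the boundary matters here.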